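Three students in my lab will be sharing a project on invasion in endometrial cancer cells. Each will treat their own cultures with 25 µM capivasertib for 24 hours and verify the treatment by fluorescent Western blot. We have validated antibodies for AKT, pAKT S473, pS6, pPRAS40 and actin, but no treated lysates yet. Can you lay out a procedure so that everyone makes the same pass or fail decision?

Build the decision around phosphorylation downstream of AKT. The students may assume that an inhibitor leaves its target's abundance alone, but this exposure can lower total AKT. Insisting on equal AKT bands could make them throw away good cultures and keep poorly treated ones.

1. Start with about three independent pilot experiments using your exact line, dose and duration. Include replicate vehicle wells, and measure viability in parallel.

2. Probe for all five targets within the linear detection range. Assess loading and integrity from actin or a total protein stain, never from AKT. If everything fades together, investigate underloading, degradation or dying cells.

3. Calculate a separate value for each target: fold change = (treated band/treated actin) / (vehicle band/vehicle actin). The pAKT/AKT ratio is insufficient alone, because it goes up whenever AKT goes down and pAKT holds steady.

4. Verify that pPRAS40 falls along with pS6, since S6 is only an indirect reporter of AKT activity.

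5. Write down the direction pAKT takes in the pilots. Capivasertib normally raises it while keeping the kinase inactive, though decreases have been reported with this drug class. If it stays flat while pS6 falls, check whether a smaller AKT pool is hiding increased phosphorylation.

6. Choose numerical limits from the treated pilots and the spread among vehicles. No standard amount of AKT loss has been established, and your line may show none.

7. Give everyone the same rule: "A culture passes when loading is even and pS6/actin is below our limit relative to matched vehicle, with confirmation by pPRAS40. Total AKT may be reduced or unchanged."

8. Test that the rule passes the treated pilots and fails vehicle compared against vehicle. Finalize it before anyone collects invasion data, and repeat the pilots if the inhibitor, line, dose or timing changes.

A pass shows that the pathway was inhibited. At this high concentration, it does not prove that any change in invasion is specific to AKT.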